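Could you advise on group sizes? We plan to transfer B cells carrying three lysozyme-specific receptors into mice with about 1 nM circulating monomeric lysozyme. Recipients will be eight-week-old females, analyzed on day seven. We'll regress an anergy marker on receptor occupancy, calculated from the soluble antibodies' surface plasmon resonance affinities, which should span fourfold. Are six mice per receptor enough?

Before counting mice, notice that your horizontal axis is computed from a form of the protein that those cells won't be using. Any error in such a substitution is shared by every replicate, so more animals only make it look more convincing.

Closely spaced insulin antibodies can change order between soluble IgG and surface IgM. That observation is narrow and unexplained, and may not extend to lysozyme. If it does, your slope could flatten or reverse.

Soluble affinities can misorder B cell receptors despite monomeric antigen and matched expression, so measure the axis first. On cells gated for equal Fab-stained surface immunoglobulin, titrate singly labeled lysozyme from below 1 nM to saturation, and obtain half-lives with an unlabeled chase. Use the measured occupancies at 1 nM in the regression, and calculate group sizes from their spread, the anergy marker's mouse-to-mouse variability and the smallest slope you want to detect.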